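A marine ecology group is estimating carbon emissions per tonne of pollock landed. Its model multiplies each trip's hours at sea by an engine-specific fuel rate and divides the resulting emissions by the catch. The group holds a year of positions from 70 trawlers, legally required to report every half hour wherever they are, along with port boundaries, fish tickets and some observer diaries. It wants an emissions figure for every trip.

A track is a sample of a repeating cycle in which a boat leaves, fishes, returns and lies alongside. Samples exist only while the unit transmits, and units often go quiet in port whatever the law says. Around one trip in eight may therefore lack a port record at one end. If an entire stay is missed, a boundary-crossing rule charges two trips and the layover to one catch. A gap flag cannot say how much of that time was spent at sea.

The boat's motion can. Suppose it disappears at time t1, a distance d1 from port, and reappears at t2, a distance d2 away. At transit speed v, a visit requires (d1 + d2)/v of travel, so the time available alongside is

S = (t2 − t1) − (d1 + d2)/v.

An inbound disappearance, an outbound reappearance and S long enough for a stop together indicate a call. Arrival is then t1 + d1/v, and departure is t2 − d2/v. Cutting at the midpoint would wrongly assign all of S to the sea.

This reasoning gives the procedure.

1. Delete fixes implying over 14 knots, and map the gaps.
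2. Mark crossings of a zone around each port or floating processor, using 10 nautical miles unless fishing or passing traffic demands less.
3. Split at gaps that meet the test, also checking speed near exposed ports. Thresholds are local, so tune them on known trips.
4. Corroborate calls with tickets by vessel, dates and area. Replace an unreachable port with the one nearest the last fix.
5. Extend to the dock by distance over speed for small zones. For large ones, add mean passage times from unbroken tracks, by port and direction.
6. Discard trips of about four fixes or fewer.
7. Check against diaries within about an hour, plot mismatches, and inspect long trips with gaps exceeding four hours.

These hours can then enter the fuel model, although trips under about 200 minutes remain too short to time reliably.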